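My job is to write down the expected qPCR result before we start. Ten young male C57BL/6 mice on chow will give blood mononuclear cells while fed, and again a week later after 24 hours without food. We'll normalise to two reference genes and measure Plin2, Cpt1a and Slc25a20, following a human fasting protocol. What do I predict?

Any arrows I copy from that protocol will have crossed a species boundary. Gene names travel easily, but regulation needn't travel with them, and a borrowed prediction can make a normal response look wrong.

These three PPARα targets rise in fasting people. If I write "up" for the mice, we may later declare responsive cells unresponsive. I couldn't deduce the mouse pattern, since the reason for the difference is unknown, but Plin2 can actually drop, with no clear rise in the other two. That is my provisional prediction, given that laboratories disagree.

For confirmation I'll add the SREBP-1 pathway genes Srebf1, Insig1 and Scd1, and predict fasted-to-fed ratios below one. I'll check this in a pilot, bleeding two hours after lights-on both times, making sure that fed expression leaves room to see a fall, and verifying the fast by glucose and ketones.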